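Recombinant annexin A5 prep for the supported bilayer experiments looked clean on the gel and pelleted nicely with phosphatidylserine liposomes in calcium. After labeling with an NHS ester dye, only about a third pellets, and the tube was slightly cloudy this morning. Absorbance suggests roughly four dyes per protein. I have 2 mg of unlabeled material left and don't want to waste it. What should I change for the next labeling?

Use less dye, aiming for about one per protein. Overlabeling is the likeliest cause, since modifying several lysines can both weaken annexin's membrane binding and promote aggregation.

Try three 100 µg portions at roughly 1.5-, 3- and 5-fold molar dye excess. Each contains about 2.8 nmol of protein. Label at 1 to 2 mg/mL in calcium-free, amine-free buffer at pH 8.0 to 8.3 for 30 to 60 minutes at room temperature, keeping DMSO below 5%. Quench with Tris and desalt into HEPES-buffered saline.

A hydrophobic dye is the next suspect, especially if cloudiness persists at low labeling. Switch to a sulfonated one such as Alexa Fluor 488. Also check whether calcium met phosphate buffer, which can cloud even without protein.

Spin each product at 20,000 g for 15 minutes before measuring absorbance, correcting for the dye at 280 nm. Repeat the pelleting alongside unlabeled protein, with EGTA and no-liposome controls to expose aggregates. Read it on a gel, because leftover free dye makes binding look poor by total fluorescence. Scale up only the condition that matches unlabeled protein, and keep the cloudy batch off your bilayers.

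If light labeling still impairs binding, try maleimide labeling of annexin A5's single cysteine, though accessibility can limit yield, or buy a conjugate.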